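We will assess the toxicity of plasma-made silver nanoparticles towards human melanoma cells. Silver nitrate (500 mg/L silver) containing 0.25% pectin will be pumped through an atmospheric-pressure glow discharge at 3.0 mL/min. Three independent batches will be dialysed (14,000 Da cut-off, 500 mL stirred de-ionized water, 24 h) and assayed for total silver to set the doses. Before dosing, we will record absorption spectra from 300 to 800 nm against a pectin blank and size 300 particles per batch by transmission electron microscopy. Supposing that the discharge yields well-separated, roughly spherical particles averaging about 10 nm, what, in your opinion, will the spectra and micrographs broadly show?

The spectra should show one strong surface plasmon band at roughly 400 to 420 nm, falling to low absorbance towards 800 nm. The micrographs should show dark, separate, roughly round particles averaging near 10 nm, with similar distributions in the three batches.

Small silver spheres have a single dipolar resonance, which gives their yellow-brown colour, whereas rods or aggregates would add absorption at longer wavelengths. The suspensions will probably need diluting to bring the peak on scale. Pectin scatters electrons weakly, so the measured diameters will be those of the metal cores.

Could a day of dialysis change this picture? Aggregation would require loss of stabilisation, but most pectin is too large to cross a 14,000 Da membrane, and removing salt strengthens the repulsion between coated particles. Oxidative dissolution in de-ionized water is slow, and because diameter scales with the cube root of mass, even losing a tenth of the metal would shrink a 10 nm particle only to about 9.7 nm. Dialysis will mainly remove unreacted silver ions and nitrate, leaving the particles essentially as made.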